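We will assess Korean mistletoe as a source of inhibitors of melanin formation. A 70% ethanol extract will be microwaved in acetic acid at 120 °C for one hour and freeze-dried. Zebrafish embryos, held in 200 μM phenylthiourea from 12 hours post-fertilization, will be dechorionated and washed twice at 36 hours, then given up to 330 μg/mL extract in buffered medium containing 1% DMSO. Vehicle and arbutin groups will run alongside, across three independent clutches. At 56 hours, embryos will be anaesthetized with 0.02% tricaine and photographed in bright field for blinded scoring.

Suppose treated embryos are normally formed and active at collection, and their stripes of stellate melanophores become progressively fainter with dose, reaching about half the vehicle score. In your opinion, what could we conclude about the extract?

You could conclude that the processed extract inhibits melanin formation in living zebrafish embryos in a dose-dependent way, roughly halving the pigment score at its most effective dose.

Phenylthiourea blocks tyrosinase while allowing melanophores to develop, so washing it out at 36 hours leaves cells that are ready to make pigment. The next 20 hours therefore mainly test new melanin synthesis. Every group shares that pretreatment and the DMSO, and blinded scoring across three clutches makes the comparison credible.

An acid-treated extract rich in aglycones could conceivably make embryos pale by killing cells. However, dying melanophores round up, fragment and leave gaps in the stripes, while general toxicity tends to cause oedema, curvature, delay or poor movement. Here the cells remain stellate and in their stripes, within normally formed, active embryos. These are intact cells containing less pigment, and toxicity is not a reasonable explanation for the fading.

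The extract is thus a promising source of melanogenesis inhibitors, and fractionation is a sensible next step towards finding the active compounds and their target.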